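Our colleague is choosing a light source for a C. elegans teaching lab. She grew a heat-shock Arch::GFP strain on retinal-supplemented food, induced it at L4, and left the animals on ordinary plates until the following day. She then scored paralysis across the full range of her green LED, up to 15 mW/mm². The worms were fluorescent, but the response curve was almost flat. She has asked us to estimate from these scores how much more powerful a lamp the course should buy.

These scores cannot tell us which lamp to buy, because the Arch probably lacked its cofactor. Retinal feeding ended at induction. The unbound supply apparently lasts no more than about 6 hours, whereas Arch activity builds over about 12. Extra light cannot drive an empty pump, and fluorescence shows only that the protein was made.

Before ordering anything, she should induce another batch the same way. At 24 hours, she should move half onto bacteria with 500 µM all-trans-retinal, wait at least 3 hours in the dark, and repeat the series on both halves. If only the fed half stops, the feeding schedule was at fault.

She should size the lamp from worms kept on retinal after induction and tested at 12–24 hours. Nearly all should stop at around 11–16 mW/mm² of 550 nm light, so her LED may already suffice. That range is based on little evidence, and her own curve should decide the purchase. For class, worms fed through 24 hours should remain responsive on ordinary plates for another day.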